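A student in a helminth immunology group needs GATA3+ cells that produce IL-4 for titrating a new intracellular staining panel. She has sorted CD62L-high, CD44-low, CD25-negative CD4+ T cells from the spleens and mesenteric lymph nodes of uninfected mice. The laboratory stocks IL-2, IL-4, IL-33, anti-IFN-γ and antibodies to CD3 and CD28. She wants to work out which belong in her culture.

Most people would start with anti-CD3/CD28, IL-4 and anti-IFN-γ. Tracing how a GATA3+ cell arises shows that this is correct here.

A naive cell needs T cell receptor engagement and costimulation to become activated, which calls for anti-CD3 and anti-CD28. IL-4 then raises GATA3 through STAT6. IFN-γ favors the competing Th1 fate, so it should be neutralized. Finally, IL-2 supports expansion.

The reasoning changes when helminth infection has already primed the cells and the goal is an ST2+ tissue-like population. Such cells need only IL-2 and IL-33, and anti-CD3/CD28 reduces their ST2+ yield. Hers, however, are naive cells from uninfected mice. They still need priming and would barely respond to those two cytokines.

She should therefore coat wells with anti-CD3 and add anti-CD28, IL-4, anti-IFN-γ and IL-2 at her laboratory's usual concentrations. After about three days, she can move the cells to uncoated wells to expand. Around day five, she should restimulate with PMA/ionomycin and a secretion inhibitor, confirm GATA3 and IL-4, and titrate her panel.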